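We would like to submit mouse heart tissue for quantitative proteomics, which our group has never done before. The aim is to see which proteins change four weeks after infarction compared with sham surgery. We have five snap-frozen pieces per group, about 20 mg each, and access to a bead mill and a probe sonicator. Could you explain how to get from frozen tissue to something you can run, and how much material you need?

Your 20 mg pieces are plenty. Each should yield roughly 2 mg of protein, and a digest needs only 20 to 100 µg. Five animals per group is reasonable for the large changes after infarction. Confirm the submission format before starting, as many facilities prefer frozen tissue or lysate.

1. Match the regions. Scar, border zone and remote myocardium differ enormously, so compare each with the equivalent sham region. Process all ten together in random order.

2. Mince each piece while cold and add 400 µL of 5% SDS in 50 mM TEAB, pH 8.5. Bead mill for three 30-second cycles, with pauses, repeating until the tough scar disperses.

3. Heat at 95°C for five to ten minutes, then probe sonicate in short pulses until no longer viscous.

4. Spin at 16,000 g for ten minutes at room temperature. Keep the pellets, because cross-linked scar collagen resists SDS and needs separate digestion if fibrosis is a main interest.

5. Measure protein by BCA and check 10 µg on a Coomassie gel. Send about 100 µg at a matched concentration on dry ice, with the buffer recipe, and store the rest at minus 80°C.

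6. If you are digesting it yourselves, reduce 50 µg with 5 mM TCEP, alkylate with 20 mM iodoacetamide for 30 minutes in the dark, and remove SDS using S-Trap or SP3. Digest overnight at 37°C with trypsin at 1:25 by weight, then desalt and dry.

I'd choose label-free DIA, which typically quantifies several thousand heart proteins from under 1 µg of peptide per injection. TMT with fractionation costs more but can reach scarcer proteins. Ask for a pooled quality control and statistics with false discovery correction.

Practise on spare heart first, and wear gloves to limit keratin. Mention whether the hearts were perfused, since uneven blood content can masquerade as a biological difference.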